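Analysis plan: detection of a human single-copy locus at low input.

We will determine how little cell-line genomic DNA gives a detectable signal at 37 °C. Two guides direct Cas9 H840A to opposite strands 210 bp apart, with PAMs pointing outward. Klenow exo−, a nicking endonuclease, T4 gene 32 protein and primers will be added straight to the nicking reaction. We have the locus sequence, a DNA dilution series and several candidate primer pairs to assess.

Candidates would ordinarily be ranked by melting temperature (Tm) across the entire matching region, but that credits about 16 bases that are unavailable in the second round. Bound Cas9 appears to halt the incoming polymerase, leaving first-round strands without the opposite flap sequence. Only the other primer's 3′ overhang can pair, and gene 32 protein destabilizes that duplex.

Primer acceptance will therefore proceed as follows.

1. We will draw each first-round strand ending at the opposite protospacer's inner edge.
2. We will calculate the nearest-neighbor Tm of only the primer bases that pair with it.
3. Both primers must exceed 50 °C. Failing overhangs will be lengthened, typically to 15–25 bases. Flap-segment Tm will not drive selection.

Accepted pairs will be run for 90 minutes after a 15-minute Cas9 preincubation, with 50 nM of each primer and 8 µM gene 32 protein. Because dimers increase at low input, detection will use peptide nucleic acid probes against the amplicon's middle. Controls lacking Cas9 must give no specific product. The cutoff is empirical, so any enzyme substitution will prompt an overhang-length series.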